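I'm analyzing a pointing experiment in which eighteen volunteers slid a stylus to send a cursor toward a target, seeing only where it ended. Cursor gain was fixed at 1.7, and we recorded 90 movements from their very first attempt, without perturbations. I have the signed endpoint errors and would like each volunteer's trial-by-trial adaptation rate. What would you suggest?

Regressing error change on error across all 90 movements would largely measure learning of the gain, because big early overshoots drag the rate down. Isolate each volunteer's steady state instead. Compute a robust mean of the final ten errors, then extend backward one trial at a time to the start, recording each mean's 95% confidence interval. Choose the window whose interval is narrowest, and confirm that its errors are flat and near zero. There, robustly fit e[t+1] − e[t] = b0 + b1·e[t] and report −b1 with its interval and trial range.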